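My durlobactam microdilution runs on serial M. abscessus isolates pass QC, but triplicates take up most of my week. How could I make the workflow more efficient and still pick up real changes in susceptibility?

I'd replace the broth triplicates with one agar dilution run per isolate, and save replication for apparent changes. Durlobactam resistance, especially from loss of PonA1, can be high on agar while the broth MIC barely moves, so you could miss it despite good QC and any number of replicates. This is established only in laboratory strains, with Mueller-Hinton broth untested and clinical effects unknown, so compare both formats on a few pairs first. Singles are reasonable if MICs agree within one doubling dilution between runs about 95% of the time.

Batch each patient's isolates with their baseline, all from low-passage frozen stocks, so they share the same medium, drug and incubation. Use 7H10 agar in 48-well plates, with twofold dilutions from 1 to 128 µg/mL plus growth and sterility wells. Spot 15 µL at OD600 0.05, and include ATCC 19977, expecting about 8 µg/mL.

Make dilutions in a deep-well block and dispense with a multichannel. Any broth plates you still need can be prepared in bulk: dispense 50 µL at twice the final concentration, seal and freeze at −80°C. Thaw once and add 50 µL of inoculum, for a final 5 × 10⁵ CFU/mL. Compare stored with fresh plates to establish a shelf life, and don't freeze agar.

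Treat a single twofold difference as noise. Retest shifts of fourfold or more, persistent twofold drifts, and skipped wells on two separate days, using fresh cultures alongside baseline. Call it a change when it reproduces, and check purity and strain identity, since a replacement strain can mimic acquired resistance. Inspect ponA1 in shifted pairs, though an intact gene doesn't exclude resistance. Keep independent triplicates for cases where a twofold difference really matters.

Read agar on day 5 at 37°C, provided growth controls are adequate, because drug decay and late growth can inflate MICs. Validate those conditions locally, and decide beforehand how to score haze and isolated colonies. Note rough and smooth morphotypes and test them separately. Vortexing with glass beads and letting clumps settle before adjusting turbidity should spare you many repeats.

If the workload is still too heavy, test each patient's first and latest isolates, then fill in the series where they differ. That can miss transient changes, so also include isolates from around treatment switches or relapse.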